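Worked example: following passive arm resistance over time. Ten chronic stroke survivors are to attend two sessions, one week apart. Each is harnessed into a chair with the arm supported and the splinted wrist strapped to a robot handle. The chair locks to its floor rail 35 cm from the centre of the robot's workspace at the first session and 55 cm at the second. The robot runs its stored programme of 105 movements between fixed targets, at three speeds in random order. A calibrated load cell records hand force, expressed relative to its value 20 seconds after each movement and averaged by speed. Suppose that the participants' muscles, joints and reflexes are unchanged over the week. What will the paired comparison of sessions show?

With unchanged participants and an identical programme, we might expect matching forces. However, the targets are fixed relative to the robot, and the chair has moved 20 cm, roughly a third of an arm's length. The same hand paths now involve different muscle lengths, joint speeds and leverage, with elbow angles shifted by tens of degrees. Subtracting the 20-second value removes static force, but the transient response also depends on posture. Everyone shifts the same way, so averaging will not cancel it.

Expect a systematic session difference, plausibly greater flexor resistance with the arm more extended, that could be mistaken for clinical change. Use the same chair position and starting joint angles at both visits.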